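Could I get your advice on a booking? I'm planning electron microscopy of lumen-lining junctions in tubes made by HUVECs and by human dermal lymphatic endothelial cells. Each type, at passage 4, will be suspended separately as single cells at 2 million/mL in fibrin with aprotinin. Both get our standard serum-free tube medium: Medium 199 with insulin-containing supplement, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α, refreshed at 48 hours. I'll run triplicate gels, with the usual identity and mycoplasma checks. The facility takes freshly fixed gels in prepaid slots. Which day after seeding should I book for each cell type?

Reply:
The date depends first on how quickly single cells can find neighbours, since a vacuole inside one cell won't give you the junctions you want. At 2 million per mL, they start about 80 µm apart. Processes extending a few tens of microns a day can close that gap within two days, with shared lumens following by about the third. Your density is suitable for either type.

The gel should last that long, because aprotinin restrains plasmin while leaving the membrane metalloproteinases used for tunnelling active. Delivery of the factors isn't limiting either. Small proteins cross a millimetre of dilute fibrin in hours, your doses are in the low nanomolar range, and the 48-hour feed replaces what has decayed.

What I can't assume is that both cell types will respond to those factors. IL-3, SCF and SDF-1α with FGF-2 and insulin make a combination tailored to blood endothelium, and HUVECs should form tubes in it without serum or VEGF. Dermal lymphatic cells can respond to FGF-2 and some of the other components, but their survival and sprouting lean heavily on VEGF-C signalling through VEGFR-3, and your medium has neither a VEGF nor serum to compensate. They may form tubes, but there is a substantial risk that they stay rounded, make only thin cords or die. Booking them two days later would help only if they were merely slower. An ultrathin section samples less than a tenth of a micron of depth, so even sparse successful tubes could mean a wasted session.

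Book day 3 for the HUVECs, which I am fairly sure will give you usable junctions, and leave the lymphatic slot unpaid for now. First seed a small lymphatic trial alongside the HUVECs, fix on days 3 and 5, and look by confocal microscopy for open lumens bounded by at least two cells. Reserve the earliest day that shows plenty of them. If neither does, the medium needs changing before any date is worth buying.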